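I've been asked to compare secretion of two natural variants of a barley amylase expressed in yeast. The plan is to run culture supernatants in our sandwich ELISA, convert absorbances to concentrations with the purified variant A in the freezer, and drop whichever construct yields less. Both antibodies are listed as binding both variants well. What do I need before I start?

Sandwich signal depends on which variant is in the well as well as how much. Ancestral and Beta spike can read severalfold apart even when each antibody alone binds both well. Whether my amylases do this is unknown, so I need both purified, intact, resembling my samples and quantified by A280. I'll run duplicate dilutions on one plate and divide B's apparent concentration on the A curve by its known concentration. If that ratio stays within my tolerance of one, I'll share the standard. Otherwise, each variant gets its own before I drop a construct.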